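A protein chemist who sees one smooth unfolding curve naturally assumes that the molecule unfolds all at once. But stiffen a floppy outer helix, and a two-state fit can greatly exaggerate the gain in overall stability, probably because separate transitions have blended into that curve.

A fly geneticist just as naturally expects two reporter copies to give twice the eye pigment. At some sites they give much more, for unknown reasons, so silencing judged against a doubling looks too weak. Each researcher has settled something in advance, and the estimate pays for it.

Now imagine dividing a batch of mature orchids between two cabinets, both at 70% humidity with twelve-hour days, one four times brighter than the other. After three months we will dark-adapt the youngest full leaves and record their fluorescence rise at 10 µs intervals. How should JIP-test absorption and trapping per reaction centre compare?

What have we settled in advance? In place of two states or a doubling, we have photosystem II units that never exchange excitation. Any exchange flattens the early rise, which the calculation reads as less absorption and trapping. Neither analogy tells us which cabinet suffers more. That comes from orchid evidence, still thin, which points to the dimmer one. Expect it to look lower, with the dim-to-bright ratio perhaps needing to rise by a quarter.

So growth light can change connectivity enough to reverse our answer. For every trace, read fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the peak (Fm). The observed early rise is W = (F100−F50)/(FJ−F50). Unconnected units would give WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5). With VJ = (FJ−F50)/(Fm−F50), the curvature is C = (WE−W)/[VJ×W×(1−WE)]. Multiply that trace's fluxes by 1 + C and, because attributing curvature to connectivity remains debated, test them alongside the uncorrected values.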